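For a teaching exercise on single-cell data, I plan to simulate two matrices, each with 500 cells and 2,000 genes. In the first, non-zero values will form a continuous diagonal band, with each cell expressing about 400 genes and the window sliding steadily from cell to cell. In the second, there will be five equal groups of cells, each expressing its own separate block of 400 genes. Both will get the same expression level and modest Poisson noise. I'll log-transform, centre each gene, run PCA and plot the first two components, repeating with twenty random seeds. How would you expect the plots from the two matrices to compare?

It helps to follow what each step does to your matrices. Poisson noise leaves true zeros at zero and scatters the expressed values, but with 400 genes contributing per cell, that scatter should be small beside the structure. The log transform, assuming you use log(1 + count), compresses the values without changing which genes cells share. Centring removes the mean profile, and because you aren't scaling to unit variance, rarely expressed genes at the band's ends aren't amplified.

The step that deserves suspicion is PCA itself, since it might seem able to draw a horseshoe whether or not there is a gradient. But PCA is a linear projection, and the curvature comes from the data. In your band, neighbours share most genes, while cells more than about a quarter of the series apart share none and are all equally distant. A straight line cannot represent that, so the leading components are smooth waves along the cell order. In the block matrix, cells within a group are identical apart from noise, and no linear projection can spread them into a continuous arc.

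The other concern is that five equal, non-overlapping groups are mutually equidistant. After centring, they occupy four dimensions with essentially equal variance, so noise decides which two you see. That changes the layout considerably, but it cannot fill the gaps with intermediate cells.

You should therefore see a continuous horseshoe from the band, with cells in order and the ends curling inward, much the same across seeds apart from axis flips. The blocks should give five tight clumps whose positions change between seeds, with the two components holding roughly half the between-group variance. Occasionally two clumps will overlap, or the five will happen to lie along an arc. Colouring by cell order and showing several seeds together will make the contrast clear.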